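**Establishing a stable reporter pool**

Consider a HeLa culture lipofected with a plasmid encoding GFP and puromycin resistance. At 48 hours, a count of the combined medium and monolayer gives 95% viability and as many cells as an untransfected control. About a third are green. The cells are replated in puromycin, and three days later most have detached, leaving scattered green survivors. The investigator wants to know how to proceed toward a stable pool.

A hasty verdict of transfection toxicity would blame the wrong step. Lipofection can cause extensive caspase-dependent apoptosis, typically evident within the first two days, and a pan-caspase inhibitor given before the complexes can then improve the yield. Here, the 48-hour count included detached cells and showed normal numbers and viability. The loss began with puromycin, which is expected to kill the roughly two thirds of cells that lack expression. Selection should continue as usual, without a caspase inhibitor.

1. Confirm that the puromycin concentration comes from a kill curve for this line. The appropriate dose is the lowest that eliminates untransfected cells within about three to five days.
2. Keep an untransfected dish under the same selection. Its complete death shows that the drug is working.
3. Replace the selective medium every two or three days to remove debris and replenish the drug.
4. Expect further losses. Most cells that initially express a plasmid never integrate it, and they become sensitive as it is diluted by division.
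5. Allow resistant colonies to grow, which commonly takes about two weeks. Avoid splitting the culture while it is still sparse.
6. Trypsinize and combine the colonies, then expand them under selection. Pooling many colonies reduces the influence of any single integration site.
7. Measure GFP among viable cells. Resistance does not guarantee reporter expression, so sort the positive cells if the pool is too mixed.
8. Freeze early stocks, and measure fluorescence again after several passages to check stability.

If too few colonies appear, repeat with more starting cells, improve delivery by titrating DNA and lipid, or linearize the plasmid outside the reporter and resistance cassettes. These measures address the real constraint in this culture, which is the rarity of useful integration events.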